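A cryoprotectant that looks inactive in a cell-free assay can still inhibit ice recrystallization, the growth of large ice grains at the expense of small ones, when cells are present. Sodium hyaluronate and red blood cells together give grains about 40% smaller than buffer does, although neither has an obvious effect alone. The usual comparison of additive against buffer misses this because it leaves out the cells.

Before dismissing this mechanism, include cells in the splat assay, which measures grains in a flash-frozen droplet. This costs two extra groups.

1. Prepare buffer, additive in buffer, cells in buffer, and additive plus cells, with at least three independent replicates each.
2. For hyaluronate, use 1 mg/mL in phosphate-buffered saline. In both cell groups, add 400 μL of washed red cells to 5 mL, giving about 8% cells by volume.
3. Drop 6 μL from about 1.5 m onto a slide at −78 °C, then hold at −8 °C for 20 minutes.
4. Average the sizes of the ten largest grains per field. Compare additive plus cells against cells in buffer, and additive alone against buffer.

For other additives, cells or conditions, run these four groups at your working dose and cell density. Trust a negative result only if a known inhibitor works both with and without cells, since cells could obscure a difference. If the additive reduces grain size only or mainly with cells, keep inhibition as a candidate mechanism and include cells in later assays. If it inhibits equally either way, the cell-free assay suffices. If it is inactive in both, look first at other mechanisms.

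This comparison detects the effect without identifying its cause. One possible explanation is that negatively charged cells push the negatively charged hyaluronate toward the ice. An untested alternative is that proteins from burst cells act with hyaluronate, making inhibition a by-product of damage.

The effect is established for hyaluronate of about 136 kDa with 8% sheep red cells under the conditions above. It may differ at other cell densities, and smaller grains alone do not show that inhibition improves survival.

The cell-free assay remains right for ranking intrinsic activity or testing products without cells or cell contents. Strong cell-free inhibition in your working formulation is also enough to keep the mechanism as a candidate. But when a protective additive looks inactive alone, test it with cells before ruling inhibition out.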